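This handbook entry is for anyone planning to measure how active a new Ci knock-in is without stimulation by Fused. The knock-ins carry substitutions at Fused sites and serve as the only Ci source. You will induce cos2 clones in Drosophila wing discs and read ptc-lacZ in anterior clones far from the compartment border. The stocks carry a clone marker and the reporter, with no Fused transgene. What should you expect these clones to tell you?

Expect a good measure of each allele's Fu-independent activity. Trouble arises when membrane-tethered Fu is overexpressed in clones lacking Cos2 to judge responsiveness, since responsive variants can then stay flat or decline. These stocks add no Fu, and responsiveness is not the question, so the standard procedure applies.

1. Raise the wild-type knock-in alongside the variants, so that all share the same culture and staining conditions.
2. Measure ptc-lacZ within marked anterior clones away from the border, which keeps normal Hedgehog signalling out of the measurement.
3. Divide by the signal at control anterior-posterior borders from the same experiment, because staining intensity varies between runs.
4. Stain full-length Ci, so that you can tell a less active protein from a less abundant one.
5. Compare each variant directly with wild type. A higher or lower value reflects more or less output without Fu stimulation.

No additional crosses are needed for this purpose. Report the normalized values as the Fu-independent activities of the alleles.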